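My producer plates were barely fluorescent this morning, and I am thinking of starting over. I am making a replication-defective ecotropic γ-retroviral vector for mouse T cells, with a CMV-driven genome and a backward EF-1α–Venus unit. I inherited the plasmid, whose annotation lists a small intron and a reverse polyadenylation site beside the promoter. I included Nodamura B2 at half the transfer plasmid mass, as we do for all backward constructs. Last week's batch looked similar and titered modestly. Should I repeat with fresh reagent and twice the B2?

Calling this a failed transfection would misread the plates, and doubling B2 could make the yield worse. Your intron is meant to terminate the Venus transcript early, so dim producers are expected. Termination also prevents the double-stranded RNA whose effects B2 counters. With that job gone, B2 can reduce titer, perhaps by binding the genome and obstructing packaging. Work through the following steps.

1. Verify the insert. The intron should run in the genome's direction, with its antisense polyadenylation signal, 10–30 nucleotides past the EF-1α transcription start. The signal must be trimmed so that it cannot terminate the genome.

2. Inspect the backbone. Splice sites surrounding the packaging signal could cause missplicing, so a backbone without them is preferable.

3. Make the change that matters most, which is to drop B2. Use transfer, packaging and envelope plasmids alone, and save B2 for backward constructs without this insert.

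4. Look at the producers, and harvest even if they are almost dark.

5. Apply dilutions to a counted number of mouse cells. From wells under 20% positive, calculate TU/mL = positive fraction × cells seeded ÷ supernatant volume in mL. Around one to a few million transducing units per mL is a reasonable hope.

6. Compare the positive cells with cells given an insert-free Venus vector. Equal brightness indicates efficient splicing.

7. Before putting any additive into routine use, run at least three paired preparations, with empty plasmid balancing the DNA. Support for the B2 penalty is narrow, so its size needs measuring in your hands. Tumor necrosis factor at 10 ng/mL may help your CMV-driven genome, but give it a separate comparison.

8. If titer remains poor, return to the splice sites. Spliced progeny re-entering producers would be another suspect with VSV-G, but ecotropic particles cannot enter ordinary human producer cells.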